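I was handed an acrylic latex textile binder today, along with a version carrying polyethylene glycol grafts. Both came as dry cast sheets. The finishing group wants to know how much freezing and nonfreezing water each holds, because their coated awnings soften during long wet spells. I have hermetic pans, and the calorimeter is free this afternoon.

A number produced today could understate bound water by as much as half and wrongly suggest that none of it freezes. Water added to the pan probably cannot penetrate in time, even with cycling. I therefore need seven days of immersion first.

I'll weigh dry pieces matched in thickness and annealing, cover them with plenty of deionized water, and weigh spares daily. The grafted binder may still be gaining after ten days, in which case I'll label both results as seven-day values. I know of no validated shortcut.

Next week I'll reweigh and seal the pieces, run heat, cool and heat from −60 to 60 °C at 5 °C/min, and integrate the following cooling scan. Dividing heat by a stated crystallization enthalpy gives me free water near −20 °C and freezing bound water around −40 to −50 °C. Total water minus both gives nonfreezing water, and I'll express everything per gram of dry polymer. If the colder peak doesn't appear, I'll soak longer before writing zero.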